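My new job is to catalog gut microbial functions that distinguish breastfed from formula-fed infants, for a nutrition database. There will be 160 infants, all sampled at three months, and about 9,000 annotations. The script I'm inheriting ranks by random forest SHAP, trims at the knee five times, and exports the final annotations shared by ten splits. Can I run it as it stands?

Age would be the obvious confounder, but everyone is sampled at the same age.

What bothers me is that an entry must survive many successive cuts, with no way back. Modest ranking noise then accumulates into heavy losses, while a predictor carries on happily with whichever correlated features remain.

Each annotation here faces fifty cuts. My catalog could come out nearly blank and imply that feeding affects very little, even with a splendid AUC.

I'll change the script first. The metric itself can decide whether any entries remain, and averaged Gini can repeat better than SHAP at comparable accuracy. Reports conflict, so I'll tabulate selection frequencies for both using one set of splits. For Gini, I'll average normalized scores from 20 forests per split, each with a different seed and validation subset. And since feeding groups may separate easily, letting informative functions vanish unnoticed, I'll export every round and read the earlier lists if the best-performing one is sparse.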